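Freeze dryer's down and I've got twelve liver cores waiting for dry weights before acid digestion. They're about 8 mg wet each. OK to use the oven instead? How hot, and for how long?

Yes, oven drying is fine for iron, copper, zinc and other nonvolatile metals. Use 105 °C to constant weight. Cores that small should be dry in about four hours, and overnight is fine. Cool them in a desiccator for 30 minutes, weigh, then dry for another hour and check that the weights agree within about 1 to 2%.

Expect only 2 to 2.5 mg dry, so use a balance reading to 0.01 mg or preferably 0.001 mg. Weigh promptly and watch for static. Dried liver sticks, so dry each core in a light, acid-washed, predried and tared vessel, ideally one you can digest it in. Cover loosely and take an empty one through as a blank.

If your tubes won't tolerate 105 °C, use 60 to 65 °C for about 24 hours with the same weight check. For mercury, digest the tissue wet instead.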